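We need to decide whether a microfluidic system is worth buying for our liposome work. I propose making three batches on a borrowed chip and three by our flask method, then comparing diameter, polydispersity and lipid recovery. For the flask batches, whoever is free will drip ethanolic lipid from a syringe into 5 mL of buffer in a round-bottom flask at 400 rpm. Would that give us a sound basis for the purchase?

Settle the flask's feed position first, or the chip may be competing against needlessly slow, variable mixing. With 5 mL of 70% ethanol at 400–800 rpm, a 3.5 cm fall cuts a drop's mixing time roughly five- to eightfold relative to surface feeding, rivalling or beating doubled speed. At 200 rpm it saves nothing.

To learn whether your preparation benefits, clamp the syringe and time four indicator drops apiece from 0 and 3.5 cm. Repeat at 800 rpm if scatter hides any difference. Then choose height and speed by liposome diameter, polydispersity and recovery, and compare that fixed method with the chip.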